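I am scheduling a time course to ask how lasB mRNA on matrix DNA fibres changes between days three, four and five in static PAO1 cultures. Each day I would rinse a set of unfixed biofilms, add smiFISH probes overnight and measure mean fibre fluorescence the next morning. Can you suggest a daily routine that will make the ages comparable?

Begin each harvest with 30 minutes at 37°C in 0.1 mg/mL bovine pancreatic DNase I. Without this partial digestion, mature PAO1 fibres do not label for lasB, and your curve would lie at background throughout. With it, they label and can still be outlined. On day five, expect about a fivefold lift in intensity.

Keep the dose and timing identical at every harvest. Signal depends on enzyme concentration, so uneven dosing could pass for an effect of age.

Rinse off the enzyme, equilibrate at 22°C for 15 minutes in freshly mixed 40% formamide in 1× SSC, and leave the FLAP-annealed probes on overnight at 37°C. Next morning, wash, give 15 minutes in 2 µM TOTO-1 and image with one saved configuration.

Add an enzyme-free sample and a digested sense-probe sample at each age. Binding to exposed DNA is the less likely source of signal, but any age at which sense rivals antisense should not be scored as mRNA. Plot the time course from the digested antisense samples.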